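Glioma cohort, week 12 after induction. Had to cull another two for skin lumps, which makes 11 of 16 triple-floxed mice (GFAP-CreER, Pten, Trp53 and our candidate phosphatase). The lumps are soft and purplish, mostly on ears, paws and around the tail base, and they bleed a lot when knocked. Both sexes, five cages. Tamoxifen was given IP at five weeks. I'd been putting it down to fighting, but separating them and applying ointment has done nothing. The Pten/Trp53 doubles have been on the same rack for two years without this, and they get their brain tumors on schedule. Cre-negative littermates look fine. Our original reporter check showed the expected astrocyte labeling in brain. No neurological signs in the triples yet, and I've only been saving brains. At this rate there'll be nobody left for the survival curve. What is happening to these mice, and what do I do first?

These sound like vascular tumors, most likely angiosarcomas, caused by losing your phosphatase on top of Pten and Trp53. GFAP-CreER can recombine in a small fraction of skin endothelial cells, though your line needs its own check. IP tamoxifen reaches everywhere, and a brain reporter check would have missed that. Those few cells can stay silent in the doubles yet give tumors in nearly every mouse once the right third gene is lost, so your candidate may well be an endothelial tumor suppressor. Hemangiomas or bloody nerve sheath tumors are the main alternatives, while fighting fits poorly.

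First, get a lump to a pathologist, and stop discarding the bodies.

- Have your vet see the remaining five now, and agree on daily checks and endpoints for bleeding, pallor and lump size, since internal lesions can rupture.
- At the next cull, photograph the lumps and do a full necropsy, including the mediastinum. Fix lumps with adjacent skin, liver, spleen, lungs, heart and brain in formalin for 24 to 48 hours, freezing some tumor and normal tissue first. Retrieve any carcasses still in the freezer.
- Request H&E with CD31 and ERG, which should label the tumor cells if they are endothelial. PROX1 would suggest a lymphatic tumor, while SOX10 and S100 would point toward a nerve sheath or melanocytic tumor.
- Run PCR for all three deleted alleles in tumor and unaffected skin. Strong enrichment in tumor supports direct recombination there.
- Repeat the reporter check on ear, paw and tail base skin with CD31 costaining, including uninduced mice to detect leak. Find vessels first, then check a few thousand endothelial cells across several mice by confocal, since rare labeled cells are easily missed or taken for Schwann cells.

This cohort won't give you a usable glioma survival curve. Record the culls as competing events, report lump-free survival, and section the saved brains for early lesions against age-matched doubles.

Hold off on further IP inductions for the glioma study. I'd switch to stereotactic delivery of a GFAP promoter Cre virus into Cre-negative floxed mice, with doubles treated identically. Local 4-hydroxytamoxifen is an alternative if you want to keep the driver and it isn't leaky. Simply lowering the IP dose would probably cost you gliomas too.

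Keep the line going, because a tumor this fast and penetrant could be a project in itself. An endothelial driver such as Tie2-CreER would let you test its origin.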